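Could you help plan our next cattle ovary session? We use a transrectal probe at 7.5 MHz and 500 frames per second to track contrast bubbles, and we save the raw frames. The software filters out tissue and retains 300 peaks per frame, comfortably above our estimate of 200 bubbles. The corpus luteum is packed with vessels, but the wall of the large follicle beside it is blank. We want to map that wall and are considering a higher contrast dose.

Start with the recordings you already have. Residual tissue and noise compete for those 300 slots, so the bright corpus luteum may leave none for the wall. Extra contrast could worsen that competition.

First, disable the quota and keep everything else fixed. Compare the wall with the avascular follicular fluid. Coherent vessels exceeding that background mean the software lost them. Evidence for this effect is limited and comes from the eye, so this comparison is your test.

Next, rebuild for measurement, because unrestricted detection lets spurious points in. Align frames by phase correlation and run singular value decomposition on roughly 800 at a time, cutting at the curve's first inflection. Add a high-pass filter only if tissue remains. It suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), about 5 mm/s for 50 Hz on your probe, so choose a lower cutoff for slow flow.

Subtract the fluid's intensity standard deviation everywhere. Process positive and negative temporal frequencies separately, localizing without the quota and comparing Gaussian kernels from 3 × 3 pixels upward. Link by optimal assignment and require 10 consecutive frames. Accept the map when the wall is distinct and the fluid is almost clear.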